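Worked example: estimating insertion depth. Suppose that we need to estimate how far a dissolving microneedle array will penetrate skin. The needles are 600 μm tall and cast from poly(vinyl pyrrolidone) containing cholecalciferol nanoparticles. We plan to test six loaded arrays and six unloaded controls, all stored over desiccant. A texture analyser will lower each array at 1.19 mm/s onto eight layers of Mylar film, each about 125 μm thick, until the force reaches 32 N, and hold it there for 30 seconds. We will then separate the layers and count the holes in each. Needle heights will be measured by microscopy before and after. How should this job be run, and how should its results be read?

Counting holes measures depth in skin only if the film yields to a needle roughly as skin does. Eight layers of about 125 μm match the usual arrangement for Parafilm M, a soft wax and polyolefin sheet. Mylar, however, is oriented polyester, with a modulus of roughly 4 GPa and a tensile strength of roughly 200 MPa. At this thickness it is a tough plastic sheet.

A needle must be appreciably harder than its target to pierce it. Dry PVP is a brittle glass, at best comparable in stiffness to Mylar and much weaker. For an illustrative array of 100 to 400 needles, 32 N supplies roughly 0.1 to 0.3 N each, and the tips would crush or snap before perforating a sheet. More force would only damage them further.

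The controls would not identify the cause. Loaded and unloaded arrays would fail alike, suggesting that loading makes no difference, while the instrument would reach its set force normally. Microscopy would show shortening, but this could easily be blamed on the formulation.

As written, the test will most likely give dents, essentially no holes and damaged needles, which says nothing about penetration into skin. The Mylar should be replaced with eight layers of Parafilm M, keeping the same speed, force and hold. Holes in each layer should be expressed as a percentage of the needles, with depth taken from the deepest layer exceeding a preset threshold, commonly 20%. Two or three pierced layers would indicate roughly 250 to 375 μm, an estimate to confirm in excised skin by optical coherence tomography or sectioning.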